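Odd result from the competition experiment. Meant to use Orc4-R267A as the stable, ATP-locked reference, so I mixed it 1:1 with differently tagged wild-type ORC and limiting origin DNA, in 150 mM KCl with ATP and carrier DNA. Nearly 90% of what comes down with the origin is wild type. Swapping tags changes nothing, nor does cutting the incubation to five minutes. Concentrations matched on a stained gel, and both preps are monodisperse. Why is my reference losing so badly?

Most likely R267A binds origin DNA less well under these conditions. ATP strongly stimulates origin binding by wild type, but at 150 mM KCl with carrier the mutant gets essentially no boost and binds much like nucleotide-free ORC. It can look normal in milder conditions, probably because low salt and little competitor hide the defect. The five-minute result fits either slower capture or rapid equilibration.

Confirm this on your origin with a gel shift in your buffer, below saturation, testing each protein with ATP, ATPγS and no nucleotide (apyrase-treated). Expect nucleotide to stimulate only wild type.

Much of the mutant prep could also be inactive, which neither staining nor monodispersity would reveal. To check, titrate each protein alone at about 50 mM KCl, with origin DNA well above the Kd (try 50 nM). If the mutant needs much more protein to saturate the DNA, repurify it or match by active concentration. If they agree, repeat with subnanomolar probe at 50 and 150 mM KCl, including carrier. A gap that widens with salt indicates weaker binding, which lower salt or potassium glutamate may rescue.

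For stability itself, prebind each protein, add 100-fold excess unlabeled origin, and sample over 30 minutes. A mutant that holds on normally but loses when mixed is probably slow to bind, so preloading should help.

Switch your reference to wild type with 1 mM ATPγS, which binds about as well as with ATP. Check it in the same chase, since similar binding doesn't guarantee the same off-rate. Keep it in separate tubes, since nucleotides can exchange.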